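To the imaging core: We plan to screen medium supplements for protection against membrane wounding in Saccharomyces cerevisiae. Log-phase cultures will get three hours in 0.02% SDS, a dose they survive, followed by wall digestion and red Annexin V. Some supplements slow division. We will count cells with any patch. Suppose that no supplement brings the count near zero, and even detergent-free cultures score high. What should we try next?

Dying cells would be most people's first suspect, but your dose is survivable. I would look instead at letting one label define the thing you count. A label earns its reputation in a few settings, and elsewhere it may pick out objects that nobody examined. In mouse colon, for instance, the standard markers for dendritic cells also select certain macrophages, swelling the count, while the obvious exclusion marker throws out real dendritic cells too.

Your extra objects are probably bud scars, left by earlier divisions, which expose phosphatidylserine and bind Annexin V without any treatment. Roughly half of growing cells carry a scar, so complete protection could look partial. Subtracting a blank is unreliable, since supplements that slow division may change the proportion of mothers.

Follow the Annexin V with Calcofluor white, and image through each whole cell. Reject patches on chitin rings, which are scars, but keep those on chitin spots, since wounds collect chitin too. Rank supplements by the percentage of cells with a patch outside scars. The evidence for scar staining is limited, so confirm that your untreated patches lie mostly on rings.

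If you add a dye test, allow for wounds apparently resealing before much enters. Give undigested cells DAPI for 15 minutes with no addition, SDS, 20 mM EGTA to block calcium-dependent repair, or both. High uptake only with both would support wounding.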